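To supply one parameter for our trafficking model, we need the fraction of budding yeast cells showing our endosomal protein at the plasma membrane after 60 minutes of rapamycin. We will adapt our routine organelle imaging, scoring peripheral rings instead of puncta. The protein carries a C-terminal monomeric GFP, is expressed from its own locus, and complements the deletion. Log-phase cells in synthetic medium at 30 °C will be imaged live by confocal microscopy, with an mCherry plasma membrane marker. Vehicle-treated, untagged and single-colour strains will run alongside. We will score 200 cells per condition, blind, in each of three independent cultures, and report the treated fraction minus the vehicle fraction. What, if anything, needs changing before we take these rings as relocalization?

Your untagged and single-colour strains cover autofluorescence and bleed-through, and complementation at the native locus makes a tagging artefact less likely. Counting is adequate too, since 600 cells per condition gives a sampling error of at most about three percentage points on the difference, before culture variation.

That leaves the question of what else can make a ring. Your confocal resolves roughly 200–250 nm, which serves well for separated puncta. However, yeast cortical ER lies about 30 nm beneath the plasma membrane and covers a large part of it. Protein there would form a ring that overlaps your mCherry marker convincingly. What matters is whether your protein has any reason to be there, and whether it could be there unnoticed. It is endosomal, and endosomes routinely exchange material with the plasma membrane, so a shift in recycling or uptake is a ready route to the surface. ER accumulation is mainly a concern with misfolded or overproduced fusions, whereas yours is expressed from its own locus and complements the deletion.

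Protein held in the ER would also usually outline the nucleus and look broken along the cortex, and both features would show in the images you are already collecting. To mislead you, rapamycin would have to send an endosomal protein specifically to cortical ER while sparing the nuclear envelope. Nothing you describe points that way, so it does not justify building another strain.

An enlarged vacuole is the other possible ring, but its membrane curves away from the cell edge, which your mCherry outline will reveal.

Nothing needs changing. Score rings that follow the plasma membrane marker, blind as planned, and take a consistent excess over vehicle as relocalization. Give the model the mean difference with its spread across the three cultures.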